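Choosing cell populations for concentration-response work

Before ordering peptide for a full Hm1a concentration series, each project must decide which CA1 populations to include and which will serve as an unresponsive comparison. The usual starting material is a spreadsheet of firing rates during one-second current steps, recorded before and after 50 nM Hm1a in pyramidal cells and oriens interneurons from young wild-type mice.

1. Exclude no population because its rates stayed flat. Long somatic steps can miss the response.
2. Retest with Schaffer collateral stimulation, set per cell to evoke about five spikes in ten shocks at 1 Hz. Small excitability gains show clearly there.
3. Keep that intensity during Hm1a, so the probability change reflects treatment.
4. Advance populations whose probability rises more than with time-matched vehicle, which accounts for drift.
5. Budget for both classes and use vehicle as the comparison, because pyramidal cells should respond alongside interneurons even with inhibition intact.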